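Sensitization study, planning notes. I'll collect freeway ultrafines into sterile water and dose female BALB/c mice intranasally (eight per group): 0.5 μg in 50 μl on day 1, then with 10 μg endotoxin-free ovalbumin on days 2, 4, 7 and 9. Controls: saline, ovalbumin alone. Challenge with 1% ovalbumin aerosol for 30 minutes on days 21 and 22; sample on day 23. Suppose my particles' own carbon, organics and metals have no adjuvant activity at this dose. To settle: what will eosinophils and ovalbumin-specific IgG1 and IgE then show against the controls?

The ovalbumin is endotoxin-free, but roadside particles can carry endotoxin, and collecting them into sterile water won't remove it. Since inhaled endotoxin can promote Th2 sensitization and only the particle group would receive it, I need to compare the likely amount with an active dose.

Taking a rough range of 1 to 100 endotoxin units per milligram of urban particles, 0.5 μg carries 0.0005 to 0.05 units. At about 0.1 ng per unit, that is at most around 5 pg per instillation, or 25 pg over all five. Ultrafines should sit toward the low end because bacterial debris travels mostly with coarser particles. Low-dose endotoxin used as an airway adjuvant is typically around 100 ng per instillation. Even if 1 ng were enough, my generous estimate falls about 200-fold short per dose, so endotoxin on these particles is very unlikely to create a response.

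With no adjuvant activity from the particles themselves, the particle-plus-ovalbumin mice should look like the ovalbumin-only mice on day 23. Clean ovalbumin delivered to the airway generally produces tolerance or weak priming, and two challenges just before sampling won't establish a new allergic response. Lavage eosinophils should be scarce in all three groups, and specific IgE should be at or near the saline background. Specific IgG1 may rise slightly above saline in both ovalbumin groups, with no added increase from the particles.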